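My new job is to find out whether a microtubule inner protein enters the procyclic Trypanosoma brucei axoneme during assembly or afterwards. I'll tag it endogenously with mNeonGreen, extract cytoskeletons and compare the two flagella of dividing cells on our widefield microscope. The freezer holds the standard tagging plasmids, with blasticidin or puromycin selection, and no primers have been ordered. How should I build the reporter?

Slow fluorophore maturation is the obvious worry, but mNeonGreen matures quickly.

What bothers me more is that I must modify the very thing whose schedule I want. A label can change a molecule's production or its binding, so that it reaches the right place at the wrong time.

Here, standard C-terminal tagging would replace the 3′ untranslated region (UTR), through which trypanosomes often control expression. It might also disturb interactions that delay entry. Either could let a late protein into the growing flagellum, and I'd wrongly call it an assembly component.

C-terminal tagging does disrupt the old-flagellum enrichment of two related proteins while leaving them axonemal, though the mechanism and frequency are unknown. Equal brightness from that construct would therefore describe only the fusion. I'll order primers for two separate mNeonGreen lines, one per terminus, keeping the native 3′ UTR in the N-terminal line. For each, I'll plot the new-to-old ratio of background-subtracted intensity per unit length against new flagellum length. Ratios near one in both would support entry during assembly. If only the N-terminal fusion favours the old flagellum, I'll suspect masked late addition and test wild-type cells with an antibody.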